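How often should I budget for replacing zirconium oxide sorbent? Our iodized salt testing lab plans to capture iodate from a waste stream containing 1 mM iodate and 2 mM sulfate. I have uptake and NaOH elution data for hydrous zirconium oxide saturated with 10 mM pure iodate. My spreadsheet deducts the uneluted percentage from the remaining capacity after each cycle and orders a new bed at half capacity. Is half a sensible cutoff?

Fix the deduction before choosing a cutoff, or you will probably discard good beds. Alkali-resistant iodate appears after strong, pure loading but mostly vanishes with weaker feed containing sulfate, perhaps because sulfate competes for those sites too. You cannot transfer it as a percentage or as mmol/g. Your starting capacity is also likely to be several times too high.

Load fresh sorbent with the waste itself, at its usual pH, until the effluent levels off at the feed concentration. Sum (feed concentration − effluent concentration) × fraction volume, including negative terms, to get the amount bound. Rinse briefly, strip to exhaustion with 0.1 M NaOH, and divide release by uptake. Check any deficit by assaying iodine on the solid. Before reloading, rinse and pass 0.1 M HCl until inlet and outlet pH match, since skipping the acid looks like sorbent wear.

Base purchases on the capacity trend over repeated cycles, listing the first separately because it may strip less fully. Evidence covers only a few cycles, so keep cycling before you promise a lifetime.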